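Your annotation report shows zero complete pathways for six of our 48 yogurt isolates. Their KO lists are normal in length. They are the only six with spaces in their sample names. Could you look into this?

The spaces are almost certainly the cause, so treat those six zeros as missing results. Normal KO lists suggest that annotation worked and that the names broke a later step. I can't see the files or logs from here, so I can't confirm which one.

Most likely, an unquoted filename was split at the space, the pathway step never read the KO list, and the missing result was reported as zero. Alternatively, one step shortened the names or replaced the spaces, so valid results failed to match the sample sheet when the report was assembled. To tell which, open the pathway output for one affected isolate from before the merge. If it is missing, empty or all zeros, scoring failed, and the log may show a missing file with half the sample name. If it has sensible values, the merge failed.

Either way, copy the six KO lists to names with underscores, check that the new names are unique, and update the sample sheet and any sample column inside the files. Rerun pathway scoring on one, alongside an unaffected isolate, with the original settings and database. If that works, run the other five and rebuild the report for all 48 in a fresh folder so that old outputs aren't reused. You shouldn't need to repeat assembly or annotation.

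The six should then resemble other isolates of the same species, with core pathways such as glycolysis complete or nearly so. If they stay at zero, compare the first few lines of a failed KO list with a working one. A space in the gene IDs can shift the columns, leaving a list of normal length with the wrong field where the K numbers belong. In that case, extract the KOs again using tabs as the only separator.

Regenerate any heatmaps, clustering or averages that included the zeros, and have the workflow reject spaces in names and report missing results as NA.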